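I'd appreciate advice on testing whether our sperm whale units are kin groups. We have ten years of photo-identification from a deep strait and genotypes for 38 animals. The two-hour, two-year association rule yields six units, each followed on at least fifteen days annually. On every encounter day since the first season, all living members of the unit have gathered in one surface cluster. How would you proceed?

Use your six units as they stand. A long record can mislead when links build up between sets of whales that spend much of their time apart, as with units that gradually merge or matrilines that often separate. Your units have each gathered in full on every encounter day from the beginning, with good coverage every year. Their links therefore describe steady companionship, and there are no separate subsets to recover.

Estimate pairwise relatedness from the genotypes. Make a matching matrix containing 1 for pairs in the same unit and 0 for all other pairs, leaving membership exactly as the sightings determined it.

Correlate the two matrices. Then shuffle whale identities in one, moving rows and columns together, and recalculate the correlation 9,999 times. This respects the fact that each whale appears in many pairs. Your one-sided p-value is (k+1)/10,000, where k counts shuffled correlations at least as large as the real one.

Report that value alongside mean relatedness within and between units, and state how many members of each were genotyped.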